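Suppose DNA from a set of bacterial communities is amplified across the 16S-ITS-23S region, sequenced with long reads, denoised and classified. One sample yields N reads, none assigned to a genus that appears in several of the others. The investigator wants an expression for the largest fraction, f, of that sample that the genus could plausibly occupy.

Nobody measured r, the relative recovery of this sample's strains through amplification and analysis. Expected reads are approximately N × f × r, so zero has probability exp(−Nfr). Setting this to 0.05 gives a ceiling of about 3/(Nr).

As r approaches zero, the ceiling becomes useless, and even f above 10% can yield nothing. Neither larger N nor positives elsewhere supplies r. Give no percentage unless a validated assay with different primers, run on the same DNA, provides one. Severe losses are not reported everywhere, so test your workflow on known mixtures.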